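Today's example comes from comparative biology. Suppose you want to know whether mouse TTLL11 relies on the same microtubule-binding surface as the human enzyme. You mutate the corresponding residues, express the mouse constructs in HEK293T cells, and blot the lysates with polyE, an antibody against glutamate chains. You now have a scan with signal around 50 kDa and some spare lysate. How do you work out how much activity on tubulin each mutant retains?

First, find β-tubulin with its own antibody, ideally in a second channel on the polyE membrane. Find α in the same way.

Why bother? PolyE sees glutamate chains on any protein. In HEK293T cells, human TTLL11 also modifies an unidentified protein running between α and β, and keeps doing so when microtubule binding is damaged. Choose the first band beneath α, or box the whole region, and a defective mutant can look healthy. Subtracting empty vector won't rescue you, because the transfected enzyme makes that signal.

This knowledge comes from qualitative overexpression blots, so establish the pattern afresh for the mouse enzyme. Use a gel that separates the tubulins, and run human wild type and binding-defective I594W alongside. I594W should lose tubulin signal but keep the middle band.

Then measure β alone, since α is mostly tyrosinated here and is a poor substrate. Divide by total tubulin, subtract the empty-vector ratio, and divide by the similarly corrected mouse wild-type value, comparing at similar enzyme expression. Any middle band gets its own column.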